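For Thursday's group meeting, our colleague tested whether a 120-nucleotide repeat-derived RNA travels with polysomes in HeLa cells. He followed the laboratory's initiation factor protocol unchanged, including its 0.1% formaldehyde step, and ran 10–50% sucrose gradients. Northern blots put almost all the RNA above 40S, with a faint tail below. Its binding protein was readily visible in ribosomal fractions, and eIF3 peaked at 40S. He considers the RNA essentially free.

Holding eIF3 in place does not show that this RNA was held too. A labile RNA may require something like twenty times his formaldehyde concentration.

I would take two 15 cm dishes per condition, give 100 µg/mL cycloheximide for 5 minutes and keep it in subsequent solutions. Rock the cells for 10 minutes at room temperature in serum-free medium with 2% methanol-free formaldehyde. Run 0, 0.5, 1 and 3% alongside, because the optimum is not established for other RNAs and lines. Quench with 100 mM glycine, wash cold, and resuspend in hypotonic buffer with 0.5% each of Triton X-100 and deoxycholate. Sonicate on ice five times for 10 seconds, which opens fixed cells while leaving detectable polysomes. Clear, filter and fractionate, then digest with proteinase K at 42°C and 55°C for an hour apiece.

Plot the share of northern signal in 40S and heavier lanes against dose. Stop at the plateau or just before lysis fails. The trace will look blunter, and he should accept that. If the binding protein follows the RNA and eIF3 still centers on 40S, he can report any ribosomal signal as comigration.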